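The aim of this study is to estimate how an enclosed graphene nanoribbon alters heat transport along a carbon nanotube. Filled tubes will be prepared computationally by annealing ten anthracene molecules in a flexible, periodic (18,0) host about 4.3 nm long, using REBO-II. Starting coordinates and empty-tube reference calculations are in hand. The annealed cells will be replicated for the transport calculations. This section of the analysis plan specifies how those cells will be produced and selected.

Transport results will be meaningful only if the filling is a ribbon. Default C–H bonds prevent fusion within a nanosecond, whereas heavily weakened ones leave edges uncapped and encourage cages. We will therefore target about 3.8 eV by increasing the attractive C–H exponent β from 1.4344 to approximately 1.54 Å⁻¹, conserving all hydrogen.

Because the window is narrow, we will sample 1.50–1.57 every 0.01. Wall and guest carbons will interact through Lennard-Jones terms (ε = 0.00284 eV, σ = 3.4 Å). NVT trajectories (0.1 fs step, 0.01 ps damping) will climb at 100 K/ps to 3000 K, remain there for 1 ns and end with minimization.

Selection will jointly require abundant hexagons, a mean guest deviation near 0.7 Å from the best-fit plane, and roughly 0.3 bound hydrogens per guest carbon. Hydrogen-rich fragments will indicate insufficient β, and bare, closed structures will indicate excessive β.

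Packing effects are unestablished, so several arrangements will be carried forward. Selected cells will be relaxed with standard parameters before transport calculations. We will draw no conclusions about formation rates, mechanisms or selectivity.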